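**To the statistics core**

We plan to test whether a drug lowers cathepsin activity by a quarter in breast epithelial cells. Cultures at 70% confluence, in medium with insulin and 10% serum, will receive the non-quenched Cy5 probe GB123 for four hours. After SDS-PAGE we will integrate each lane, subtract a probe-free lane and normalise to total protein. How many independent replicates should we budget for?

**Reply**

Before choosing a number, look at what your subtraction removes. The blank receives no reagent at all, so whatever the reagent does apart from its designed reaction stays in your measurement, and repeats faithfully in every replicate.

Gene editors meet this when they infer editing from protein loss. Simply bringing the DNA-nicking enzyme to a gene can lower the protein, for unknown reasons, and an untargeted control misses it.

Your equivalent is fluorescence retained without the probe's protease-reactive warhead. It would inflate activity and shrink the apparent percentage drop. If, hypothetically, half the lane were unchanging background, a true 25% fall would read as 12.5%.

There is such a background. GB123 labels serum albumin near 66 kDa, and the signal survives SDS-PAGE by an unknown mechanism. Expect a strong band with the inactive amide GB125 too, but only a weak one with quenched GB119. Its share must be measured on your own gels.

Run a pilot with 1 µM GB123 or GB125, each after one hour with 50 µM JPM-OEt inhibitor or 0.1% DMSO. Quantify individually the 24–35 kDa bands that disappear with inhibitor and are absent with GB125. Send us their variation between independent cultures, and we will calculate the replicates from that.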